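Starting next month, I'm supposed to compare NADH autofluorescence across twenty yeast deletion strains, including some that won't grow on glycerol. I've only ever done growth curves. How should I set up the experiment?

I'd use a plate reader and measure each strain at baseline, then when driven toward full reduction and oxidation, because raw brightness also reflects cell size and NADPH. Spend the first week piloting with wild type and a rho0 derivative, which lacks mitochondrial DNA.

Grow everything at 30°C in synthetic complete medium with 2% glucose, since your glycerol-negative strains need a fermentable sugar. Glucose represses respiration, so repeat in 2% raffinose or galactose, where strains allow, if mitochondria are your focus. Avoid YPD, which fluoresces strongly. Use your growth curves to stagger inoculation so everything is harvested at OD600 0.4 to 0.6.

Wash twice, resuspend at about OD 2 in 50 mM potassium phosphate, pH 6.8, and load 200 µL per well in a black, clear-bottom plate. Read from the top at 340 nm excitation and 460 nm emission with fixed gain, subtract buffer blanks, and divide by OD. Check linearity with a dilution series first.

After a consistent starvation period, say one hour with shaking, record five minutes of baseline, add 20 mM glucose, and follow for ten minutes. Then add antimycin A (about 5 µM) to raise the signal or, in parallel wells, FCCP (titrate 2 to 20 µM) to lower it. Include solvent controls and cell-free drug wells, since antimycin fluoresces. Expect little drug response from nonrespiring strains. Shake between reads, because settled cells turn anoxic and brighten.

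Run three independent cultures on different days, with triplicate wells, shuffled positions and both controls on every plate. Compare strains with wild type using cultures as your replicates. If sizes differ greatly, a cytometer with a 355 nm laser is the better choice.

Before starting, check whether your background is ade2, which accumulates a fluorescent pigment unless given extra adenine (about 100 mg/L). Also check the glycerol-negative strains for mitochondrial DNA by qPCR or DAPI, since many such deletions lose it secondarily.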